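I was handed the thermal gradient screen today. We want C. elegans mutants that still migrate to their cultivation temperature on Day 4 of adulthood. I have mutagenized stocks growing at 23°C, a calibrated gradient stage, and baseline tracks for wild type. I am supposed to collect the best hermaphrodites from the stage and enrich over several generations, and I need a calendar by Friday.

The worms I collect have to become mothers, and by Day 4 their self-sperm will be mostly gone. I therefore need unmutagenized Day 1 males ready on every assay day.

My instinct is to keep FUdR away from anything I intend to breed, but that would cost me progeny. A single day of it around the start of adulthood leaves aged, mated hermaphrodites more productive than mating alone does.

Counting from the bleach, I will start 25 µM FUdR at hour 48 and wash onto seeded, drug-free plates at hour 72. I must not leave them on it as I would for a lifespan assay. At hour 144 I will run the gradient, collect without azide, and add males to the pooled winners. Their F2 get the same treatment, since recessive alleles will be hidden in the F1.

Support for this is slim, so wild type goes first, pulsed or untreated and mated or unmated. Viable brood sizes and the share of Day 4 mothers that breed will tell me how many to collect.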